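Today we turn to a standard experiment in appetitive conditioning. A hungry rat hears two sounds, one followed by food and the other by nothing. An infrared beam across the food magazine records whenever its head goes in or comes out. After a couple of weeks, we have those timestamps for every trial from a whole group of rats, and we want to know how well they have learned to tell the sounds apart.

Report entries, time in the magazine and latency, and add a composite fitted to each rat separately. Why not just time? Because identically trained rats show their learning differently. One waits at the food, another darts in repeatedly, and a third simply arrives sooner. Time can miss the last two, and the most revealing measure can change with training or cohort.

For each trial, take the entry count, percentage of cue time inside, and cue duration minus first-entry latency. Trials without activity get zeros. Decide beforehand how to score latency when the rat is already inside.

Now pool one rat's trials across cues and sessions, and z-score each measure. Run principal component analysis without cue labels, and point the first component toward stronger approach. Repeat for every rat, average the scores by cue and session, and test the cue effect.

Support for this composite comes from one laboratory, so check that it follows each rat's clearest raw curve. Call a rat a nonlearner only when all the measures agree.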